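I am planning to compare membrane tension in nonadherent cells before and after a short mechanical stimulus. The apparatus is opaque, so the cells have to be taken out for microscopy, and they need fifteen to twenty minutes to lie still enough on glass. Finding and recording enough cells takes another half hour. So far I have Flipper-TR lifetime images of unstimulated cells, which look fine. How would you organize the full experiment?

At least fifteen minutes separate your stimulus from your first image, and a membrane can relax completely in less. Measured live, your cells might all appear unstimulated. Build the experiment around timed fixation instead, since cells that already contain the probe and are fixed while stretched can still show a longer lifetime afterward.

Begin by staining the living cells for 40 minutes at 37 °C in 1 µM Flipper-TR. Meanwhile, set out fixative next to the apparatus. Every sample will get 4% paraformaldehyde at room temperature for 15 minutes, then two rinses.

Next, make a positive control. Divide some stained cells between undiluted PBS, roughly 274 mOsm, and PBS diluted by half, roughly 137 mOsm. Fix during the swelling, preferably using fixative made up at the corresponding buffer strength.

For the experiment itself, fix an untreated sample, a second immediately after stimulation, and a third after ten minutes of recovery. The second sample's timing matters more than anything else, so rehearse the transfer until it takes about a minute or less. A time course will tell you whether the recovery period needs changing.

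Now allow the cells to settle on poly-L-lysine-coated coverslips, and image each at its equator, keeping time since fixation comparable. Model the decay as I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2). Each cell's readout is the lifetime accounting for most photons, generally the longer one. Examine the images for localized high values too.

Read the controls first. Hypoosmotic cells should lie above isotonic cells, and recovered cells should be heading back to baseline. Without osmotic separation, an unchanged experimental sample tells you nothing, and you need earlier fixation or a live setup. This check is essential because the method has not been established across cell types, and how much signal survives is unknown.

Finally, express results against identically fixed controls, as shifts consistent with a tension change. Remember that lipid composition also matters, and do not derive absolute tension from a live calibration.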